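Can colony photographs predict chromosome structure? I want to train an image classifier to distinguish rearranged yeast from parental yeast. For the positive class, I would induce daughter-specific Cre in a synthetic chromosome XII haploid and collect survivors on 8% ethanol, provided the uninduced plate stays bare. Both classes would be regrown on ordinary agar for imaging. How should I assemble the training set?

Assign labels from genotypes. With this strain and selection, only about a quarter of survivors show PCR changes, even with a bare control, and most sequenced PCR negatives have no detectable rearrangement. Many of your positive labels would be wrong.

Compare each clone with the parent by PCR across the loxPsym recombination sites, and sequence negatives before assigning them to either class. To obtain positives more efficiently, select simultaneously for ethanol tolerance and a heritable marker switched on by Cre. Genotype those colonies too, and train only on confirmed clones.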